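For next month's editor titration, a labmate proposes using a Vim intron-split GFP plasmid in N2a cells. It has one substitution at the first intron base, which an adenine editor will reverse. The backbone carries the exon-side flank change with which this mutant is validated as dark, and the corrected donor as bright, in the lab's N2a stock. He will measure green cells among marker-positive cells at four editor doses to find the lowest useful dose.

A single donor substitution is a concern when the surrounding bases match the consensus. In that setting, Vim intron plasmids keep fluorescing after any one change to the first two intron bases. A sensor then needs both bases changed, with editing converting it to a tolerated single mutant.

His backbone is different in the way that matters. It has an altered flank, and this exact combination of flank and donor mutation is already known to stay dark in the cells he will use. An arbitrary flank change would not give that assurance, as some leave a single mutant on. His corrected donor is also known to be bright, so the edit has a working on state to reach.

There is no reason to add a second donor mutation or screen new constructs. He should include the ordinary no-editor and marker-only wells, hold the amount of reporter constant, and read an increase in green cells as reporter editing. The titration should go ahead with the one-base design.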